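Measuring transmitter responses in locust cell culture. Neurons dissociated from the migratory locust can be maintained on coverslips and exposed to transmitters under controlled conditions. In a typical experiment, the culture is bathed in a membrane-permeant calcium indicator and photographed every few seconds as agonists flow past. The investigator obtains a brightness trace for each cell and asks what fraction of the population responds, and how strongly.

The answer depends heavily on the indicator. These neurons quickly move several widely used acetoxymethyl (AM) ester dyes into internal compartments and out of the cell. Trapped dye does not track cytosolic calcium, and expelled dye reports nothing. A recipe borrowed from another insect can therefore make responsive neurons appear silent, however the traces are processed.

Cal-520 AM is the preferred starting point. After a 10-minute wash in L15 with 10 mM HEPES (pH 7.3), cells receive 8 µM dye in the same medium for 90 minutes at 30 °C. Staining should remain uniform and stable throughout a full-length pilot.

Before any cell is scored as unresponsive, the indicator is tested with 5 µM calcimycin, which admits calcium independently of receptors. Some coverslips are treated at the start and others at the end. Small signals throughout suggest inadequate cytosolic dye, whereas a late decline calls for shorter sessions or different loading.

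This guidance rests on limited, qualitative evidence. Cal-520 works in larval antennal lobe neurons cultured for a week or more, and other preparations need their own pilot.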